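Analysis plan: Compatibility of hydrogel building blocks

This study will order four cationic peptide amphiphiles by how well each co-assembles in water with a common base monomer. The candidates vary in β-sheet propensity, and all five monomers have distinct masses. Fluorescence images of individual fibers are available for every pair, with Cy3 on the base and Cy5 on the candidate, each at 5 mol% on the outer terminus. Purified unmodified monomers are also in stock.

The base monomer carries Cy3 in every sample, which leaves label effects untested. Even sparse, distant dyes can alter correlation means and distributions, and those effects need not cancel across candidates.

We will add the reciprocal labeling, for ten conjugates and eight co-assemblies altogether. Per-fiber, zero-shift normalized cross-correlations will be reported by assignment and never averaged across assignments. Imaging will count as supporting evidence only if the order holds, assignment shifts are small beside candidate differences, and unlabeled measurements concur.

The primary outcomes will use unmodified monomers titrated to their circular dichroism plateau near 220 nm. The first is the blend's signal minus the mole-fraction-weighted pure signals, across compositions at one total concentration, judged against replicate error. The second is each monomer's fully deuterated fraction after 100-fold dilution of pure and equimolar fibers into D2O, with fiber persistence verified. We will fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast-exchanging fraction.

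Candidates showing both non-additivity and kinetics converging with the base will rank highest. Conclusions will remain qualitative, because neither outcome measures block length.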